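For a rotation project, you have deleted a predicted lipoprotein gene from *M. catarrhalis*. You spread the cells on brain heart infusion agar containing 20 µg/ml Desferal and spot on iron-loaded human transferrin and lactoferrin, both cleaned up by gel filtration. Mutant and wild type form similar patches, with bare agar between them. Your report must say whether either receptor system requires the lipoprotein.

**1. Can you report that the lipoprotein is dispensable?**

You cannot yet. At this dose, cells lacking the transferrin receptor TbpA can still form a full patch. Transferrin probably sheds iron that another route collects, although that explanation is inferred. Gel filtration does not prevent the growth, and bare agar says nothing about events inside the spot.

**2. Which experiment would settle it?**

Prepare plates spanning 10–50 µg/ml Desferal. Spread 100 µl of log-phase cells at OD600 0.05, using wild type, a *tbpA* mutant and a mutant lacking the lactoferrin receptor LbpA. Apply 5 µl of each protein at 50 mg/ml, plus buffer and non-host transferrin controls. For each protein separately, keep the doses where its receptor mutant fails and wild type grows strongly. Retest your deletion at the lowest and highest of these, with the receptor mutants alongside.

**3. What if your deletion fails only at the highest dose?**

Suspect a supporting role, especially if both proteins are affected. Growth where the receptor mutant fails suggests that the pathway still operates. Check with complementation and double mutants.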